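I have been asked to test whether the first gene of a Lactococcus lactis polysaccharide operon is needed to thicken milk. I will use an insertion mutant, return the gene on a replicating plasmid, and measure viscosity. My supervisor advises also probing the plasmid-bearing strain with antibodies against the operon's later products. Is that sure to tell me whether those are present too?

Yes, provided my blots detect small amounts and cover the relevant proteins. Without them, I could credit my gene for a restored neighbour's work. A single-gene plasmid does bring back downstream Cel48F in a Clostridium cellulolyticum cipC mutant, and such restoration can affect every independent transformant. Whether Lactococcus does this needs checking.

I'll load wild-type, mutant, empty-vector and complemented samples equally, from the viscosity cultures. Bands won't reveal a mechanism. If downstream proteins stay absent, I'll credit my gene. If they return, I'll seek an equally polar allele retaining its function and test that first.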